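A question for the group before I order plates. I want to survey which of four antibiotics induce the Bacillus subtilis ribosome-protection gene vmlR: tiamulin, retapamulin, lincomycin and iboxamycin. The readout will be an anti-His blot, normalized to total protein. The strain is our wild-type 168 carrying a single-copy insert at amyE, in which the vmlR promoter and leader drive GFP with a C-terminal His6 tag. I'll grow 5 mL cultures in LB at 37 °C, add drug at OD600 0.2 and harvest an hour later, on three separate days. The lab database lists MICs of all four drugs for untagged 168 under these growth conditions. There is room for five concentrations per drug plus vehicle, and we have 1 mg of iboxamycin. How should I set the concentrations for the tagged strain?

The first thing to settle is whether the database MICs apply to your strain. If the tag were on VmlR itself, it could weaken protection and shift susceptibility to all four drugs. But it is on GFP, native vmlR is intact, and losing amyE should not matter in LB. One extra copy of the promoter and leader is also unlikely to disturb regulation of the native gene. The MICs were measured under your growth conditions, so I see no reason to spend time and iboxamycin repeating them.

Could one common concentration series serve all four drugs? Their potencies differ, and VmlR protects against them to different degrees, so the same dose could barely touch one culture and arrest another. Scaling to each MIC makes a fairer comparison.

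The concern that does hold is that these drugs inhibit the translation needed to make your reporter. Induction depends on ribosomes stalling in the leader, but heavy inhibition can suppress GFP synthesis, and normalizing to total protein will not correct that. A good inducer could therefore look negative at or above its MIC. Since the peak could lie well below that, five twofold steps would be rather narrow, whereas fourfold steps cover a 256-fold range.

Supply should not constrain this. A fourfold series descending from the MIC sums to about 1.33 times the MIC, so 5 mL cultures on three days consume about 20 µg for each µg/mL of MIC. Your milligram would run short only if the listed value approached 50 µg/mL, far above what is typical for iboxamycin.

I am confident you can use the listed values and order the plates. Run vehicle plus 1/256, 1/64, 1/16, 1/4 and 1 times each drug's MIC for untagged 168. Record OD600 at harvest, so that a weak band at the top dose can be read against growth inhibition.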